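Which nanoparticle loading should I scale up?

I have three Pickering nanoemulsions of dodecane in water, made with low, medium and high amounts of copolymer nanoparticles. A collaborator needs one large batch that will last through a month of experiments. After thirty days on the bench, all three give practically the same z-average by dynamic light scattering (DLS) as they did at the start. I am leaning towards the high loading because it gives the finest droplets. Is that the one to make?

Most people would call the three equally stable and pick the smallest droplets. However, your readings have not established a tie. A z-average can sit still for a month while the distribution spreads or splits into two populations. Your favourite may even age fastest, as higher loadings give smaller droplets and more free particles, and tend to coarsen sooner.

Reopen your DLS files today and compare the starting and final polydispersities. A clear increase is evidence of broadening. Then base the choice on analytical centrifugation, which resolves distributions better because droplets separate by size before they are detected.

1. Remake all three in replicate, along with a squalane control. Store them at your collaborator's working temperature, since warmth speeds coarsening.

2. Measure on day zero and weekly. Try 1% v/v droplets, 2 mm cells and speeds rising in steps from 500 to 4000 rpm.

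3. Obtain diameters from d = √[18ηv/(Δρa)]. Here v is creaming velocity, η is the viscosity of the water phase, Δρ is the density difference and a is centrifugal acceleration. Entering 0.75 g/cm³ for the droplets omits their heavier coating, so trust relative changes more than absolute sizes.

4. Plot each formulation's volume-weighted cumulative curves together. Tabulate the mean and the distribution's standard deviation, and note any coarse tail or second population. Width deserves the closest look, because it can change markedly while the mean moves little.

5. Look for big droplets under an optical microscope. If the dodecane samples grow while the much less soluble squalane barely changes, Ostwald ripening is the likely cause.

Scale up a loading that meets your size requirement, remains a single population and broadens least. If the differences fall within replicate scatter, choose on convenience.

This advice rests on a few similar copolymer systems, so all three of yours may prove fine. The overlays will tell you before you commit the material.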